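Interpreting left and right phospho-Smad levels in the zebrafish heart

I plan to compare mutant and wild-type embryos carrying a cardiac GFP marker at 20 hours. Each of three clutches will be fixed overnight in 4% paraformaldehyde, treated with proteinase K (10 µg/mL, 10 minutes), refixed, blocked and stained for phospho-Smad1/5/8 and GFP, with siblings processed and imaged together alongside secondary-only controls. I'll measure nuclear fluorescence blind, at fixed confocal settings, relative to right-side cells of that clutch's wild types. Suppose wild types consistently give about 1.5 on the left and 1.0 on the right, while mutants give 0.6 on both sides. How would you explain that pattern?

The most informative comparison is the mutant against the wild-type right side. Phospho-Smad1/5/8 reports Bmp signalling, and if the mutation only removed a left-sided boost, you would expect about 1.0 on both sides. If it made both sides left-like, you would expect about 1.5. A value of 0.6 means that the right side has lost signal too.

I would consider whether mutants simply stain less well, since proteinase K digestion affects both antibody access and epitope survival. That would require a consistent, genotype-specific loss of about 40% among siblings processed together, which is unlikely across three clutches. Uniformly weaker staining would also preserve the left-right ratio. Developmental delay could flatten an emerging asymmetry, but it would probably be apparent from somite counts and cone shape, which you can check in these embryos.

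The other question is how close 0.6 is to the assay's floor. Secondary-only controls miss nonspecific binding by the primary antibody, so the remaining signal could be partly background. That would make the true reduction larger and could conceal a small residual asymmetry, but it would not create the decrease. Embryos treated with a Bmp receptor inhibitor such as DMH1 would define that floor.

I would read the pattern as a real, bilateral reduction in cardiac Bmp signalling, with loss of the detectable left bias. Measured signal falls by about 60% on the left and 40% on the right. The gene is therefore probably needed for heart cells to receive or respond to Bmp on both sides, beyond any role in laterality. The staining cannot distinguish reduced ligand supply from reduced responsiveness, so I would next examine bmp4 expression and test whether induced Bmp restores phospho-Smad. Normal ligand expression with a weak response would point to the receptors or Smad machinery.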